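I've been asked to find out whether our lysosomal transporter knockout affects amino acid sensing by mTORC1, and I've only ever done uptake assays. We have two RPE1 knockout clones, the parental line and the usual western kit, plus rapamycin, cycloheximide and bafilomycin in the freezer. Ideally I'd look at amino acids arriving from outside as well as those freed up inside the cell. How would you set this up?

I'd run a starvation and refeeding experiment on all three lines, blotting for phospho-S6K T389 and total S6K. You'll need amino acid-free medium and dialysed serum.

For outside amino acids, grow cells to 70% confluence in six-well plates, wash twice and starve for 60 minutes with 10% dialysed serum. Restore amino acids at 10%, 30% and 100% of normal for 15 minutes, since a full dose can hide a modest defect. Include fed, starved and 100 nM rapamycin controls, and lyse cold with phosphatase inhibitors.

For internal amino acids, extend the starvation, looking for rebound at two, four and six hours as protein breakdown releases them. Run this with and without 100 nM bafilomycin, added when starvation begins, to test lysosomal dependence, though it can also affect mTORC1 by other routes.

Keep cycloheximide (10 µg/mL for the last 30 minutes of starvation) as supporting evidence only. It lets amino acids accumulate, but also depletes short-lived mTORC1 inhibitors, including REDD1 and possibly NPRL2, part of the GATOR1 complex that signals amino acid shortage. That could mask your knockout's defect, so report it as a response to translation inhibition unless a time course shows amino acids and phospho-S6K rising before those proteins fall.

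Normal refeeding with a weak rebound suggests defective lysosomal export. If refeeding is also impaired, suspect a broader sensing defect, once your uptake assay has excluded poor entry.

Do three independent repeats with the parental line on every gel. Trust effects shared by both clones, then confirm by re-expressing the transporter.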